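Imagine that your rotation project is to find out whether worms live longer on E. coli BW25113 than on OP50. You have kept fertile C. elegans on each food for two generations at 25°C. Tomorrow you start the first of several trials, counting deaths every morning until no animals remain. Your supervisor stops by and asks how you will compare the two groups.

Commit today to the generalized Wilcoxon test, which emphasizes early deaths. In R's `survdiff`, set `rho = 1` and stratify by trial. Why? At this temperature, food mostly changes how many young adults die, and the curves later meet or cross. Logrank lets those late deaths wash out the signal, so it can overlook a mean gain of around 15%. Report it alongside, but never read its p-value as a limit on the effect. To say how large the difference could be, give the difference in Kaplan-Meier mean lifespan with its confidence interval.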